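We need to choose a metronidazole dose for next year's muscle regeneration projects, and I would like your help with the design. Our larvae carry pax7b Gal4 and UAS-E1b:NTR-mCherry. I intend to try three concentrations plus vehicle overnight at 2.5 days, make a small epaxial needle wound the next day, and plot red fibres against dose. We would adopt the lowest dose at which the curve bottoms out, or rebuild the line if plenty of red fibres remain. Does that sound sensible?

Change the scoring before you let that curve decide anything. In these larvae, a wound made after ablation causes rapid, temporary reddening of fibres. It is absent from vehicle fish, so it can lift your treated points while leaving the reference untouched. You could then choose a needlessly high dose or abandon a good line. The number of affected fibres and the duration are unknown, so there is no fixed amount to subtract.

1. House larvae singly. At every dose, including vehicle, collect 3D stacks of the same somites before wounding, about two hours after, and one and two days after. Hold acquisition settings constant.

2. Use the first stack to identify fibres that are already red, which is common near the surface.

3. Count a fibre as new only if it gains label after the first few hours and keeps it, judging the timing from vehicle fish. Record early, fading fibres separately at each dose. This step matters most.

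4. Where early label lasts or also occurs with vehicle, do not discard it unchecked, because true fusion fills a fibre within minutes. Start by trying images about every ten minutes, watching for a mononucleate cell joining the fibre.

5. Measure survival directly from intact red mononucleate precursors relative to vehicle, leaving out fast-moving phagocytes loaded with red debris. Expect some survivors even when ablation works well.

6. Check coverage with a second reporter under the same driver, since the nitroreductase transgene can miss cells.

7. Plot the fibre and precursor curves with and without the exclusions. They are practical, but how much they improve accuracy is unknown. Label the fibre curve as the contribution of labelled precursors, because it does not capture all repair.

Adopt the lowest well-tolerated dose at which both intact precursors and new, lasting fibres at two days level off. Do not rebuild the line on account of fibres that fade.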